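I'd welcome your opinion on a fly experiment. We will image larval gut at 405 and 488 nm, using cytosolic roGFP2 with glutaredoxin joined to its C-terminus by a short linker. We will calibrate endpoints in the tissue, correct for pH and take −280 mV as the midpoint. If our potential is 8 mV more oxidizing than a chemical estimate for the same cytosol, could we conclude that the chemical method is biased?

Your comparison rests on a figure obtained for a relative of your sensor. Whenever expectations are inherited that way, the relative's peculiarities come with them. Immunologists who judge from HIV antibodies can overrate how readily macaques will reject other gene-delivered antibodies, possibly because the HIV ones are unusually mutated.

Your inherited figure belongs to free roGFP2. If the added domain lowers the midpoint, your potentials will be too oxidizing, and you would fault the chemistry unfairly.

A modest body of evidence shows that N-terminal glutaredoxin can lower roGFP midpoints by about 5–13 mV, despite being a catalyst. GRX1-roGFP2 lies near −290 mV. Your orientation may behave differently, so don't borrow that number either. Purify your exact construct and titrate it beside free roGFP2, equilibrating for 2–3 hours in degassed pH 7.0 mixtures of reduced and oxidized DTT. Recalculate with the fitted midpoint, and interpret only the disagreement that remains.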